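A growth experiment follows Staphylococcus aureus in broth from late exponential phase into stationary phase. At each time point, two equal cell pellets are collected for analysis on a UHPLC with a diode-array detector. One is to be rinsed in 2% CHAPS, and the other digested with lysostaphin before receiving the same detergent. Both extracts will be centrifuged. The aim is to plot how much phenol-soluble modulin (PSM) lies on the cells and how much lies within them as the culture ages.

The right design follows from tracing peptide to the detector. Let S be the surface amount and I the internal amount. A wash of unbroken cells recovers a fraction a of the surface pool, so W = aS. A cleared lysate recovers some overall fraction b of both pools, so L = b(S + I).

Subtraction gives L − W = bI + (b − a)S. This reliably equals I only when both recoveries are complete.

In practice, lysis followed by CHAPS yields less PSM than a CHAPS wash. Because S + I cannot be smaller than S, b must then be smaller than a. Released proteins or lipids may bind the peptides and carry them into the pellet, although this is untested. With b unknown, L is no total, and L − W can be negative even when the cells contain peptide. Only W has a clear meaning, which is extractable surface PSM.

The time course should therefore use intact cells. Pellet 5 ml at each time and save the medium for its own assay. Vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, which extracts well and spares the column. Spin for 5 minutes at about 20,000g. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin again. Dry 800 µl, dissolve in 300 µl of water, and clarify. Run a reversed-phase separation that resolves PSMα1 from δ-toxin, reading at 215 nm against N-formylated standards.

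An injection of v microliters represents 5 × 0.8 × v/300 ml of culture. A measured mass m thus corresponds to 75m/v per milliliter.

The derivation assumes unbroken cells, so confirm that the wash shows fewer SDS-PAGE bands than an equivalent lysate. Evidence for the loss is narrow, so measure its size on a split pellet of your own strain. The internal curve remains undetermined.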